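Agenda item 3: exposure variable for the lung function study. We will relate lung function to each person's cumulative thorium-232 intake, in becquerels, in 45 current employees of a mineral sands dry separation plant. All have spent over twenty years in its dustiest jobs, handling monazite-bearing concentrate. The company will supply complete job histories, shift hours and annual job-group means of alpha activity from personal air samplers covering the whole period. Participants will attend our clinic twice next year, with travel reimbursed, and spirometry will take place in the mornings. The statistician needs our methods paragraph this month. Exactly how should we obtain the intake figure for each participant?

The dust starts in the air around a worker, and the obvious calculation multiplies job-group alpha concentration by hours and breathing rate, then converts to thorium-232. The records are complete, and the conversion is manageable for monazite near decay equilibrium. But the sampler measures what reaches the lapel. Between there and the lung come respirator use, breathing habits and particle size, none of which these records capture individually.

Averaging then discards the differences between people sharing a job. That can be tolerable when a cohort spans very different exposures, mainly costing precision. Here I have only 45 people, all with long service in the dustiest jobs. Their assigned intakes would largely track years worked, and therefore age, while their true intakes could differ severalfold.

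Once inhaled, coarse grains are mostly cleared and swallowed, but monazite reaching the deep lung is very insoluble and some stays for years. Little enters urine, where dietary thorium interferes, and feces mainly reflect recent days. The retained material, however, keeps producing radon-220, some of which is exhaled. After twenty years of heavy exposure, that thoron has a good chance of being measurable, with better sensitivity than chest gamma counting. Two clinic visits give me replicate measurements.

Getting back to intake requires an exhaled fraction and a retention model. Both are uncertain, and smoking or lung disease could alter retention, so some individual error remains. Still, I would be measuring each person's own deposit, with the company records supplying its timing. Freshly inhaled dust and room thoron could inflate the reading, but both are controllable.

I will specify exhaled thoron measurement at both visits, converted to thorium-232 lung burden and then to cumulative intake in becquerels using an insoluble-thorium retention model. Job histories and air data will set only each person's intake pattern over time. We will measure after three days off work and subtract room background. I am moderately confident this will rank individuals better than group means, though less sure of the absolute values.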